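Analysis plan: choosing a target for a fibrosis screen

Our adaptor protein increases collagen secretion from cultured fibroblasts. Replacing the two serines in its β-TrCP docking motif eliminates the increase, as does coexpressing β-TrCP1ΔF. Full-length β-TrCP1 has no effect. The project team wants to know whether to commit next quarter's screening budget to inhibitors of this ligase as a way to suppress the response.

Hold the budget until the endogenous ligase has been tested. Mutation destroys the motif and ΔF covers it, so both could exclude another partner, whatever full-length receptor does. We will knock out both β-TrCP paralogs, add one back, and measure secretion with wild-type and mutant adaptor relative to empty vector in each line. Screening proceeds if knockout lowers wild type to the mutant's level and add-back restores it. Persistence after siRNA would not disqualify the target. Precedent is limited to conflicting findings on one protein, so our fibroblasts must decide.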